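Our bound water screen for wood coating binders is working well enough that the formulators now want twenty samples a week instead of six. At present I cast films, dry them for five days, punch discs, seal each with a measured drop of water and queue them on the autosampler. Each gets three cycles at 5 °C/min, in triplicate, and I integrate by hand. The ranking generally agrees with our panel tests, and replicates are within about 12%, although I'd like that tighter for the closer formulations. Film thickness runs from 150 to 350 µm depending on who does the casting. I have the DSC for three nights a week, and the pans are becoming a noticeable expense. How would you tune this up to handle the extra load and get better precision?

I would soak the discs before sealing, standardize the films and cut to one cycle per pan. Water can take days to penetrate a dried binder, so a drop added in the pan can understate bound water and miss its freezing fraction, even with cycling. Thickness and queue position probably add scatter, while repeat cycles use most of your instrument time.

1. Have everyone use one drawdown bar, adjusting for solids to give about 150 ± 20 µm dry, since thickness affects coalescent loss and water uptake. Measure each disc, and keep the five days of drying at controlled conditions, such as 23 °C and 50% RH.

2. Weigh the dry discs and immerse them in excess deionized water at room temperature for seven days, staggering batches weekly. Weigh companion pieces daily, and report any still gaining as seven-day values. Validate shorter soaks against the full week.

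3. Seal each disc with only a little surface water, enough for a clear free water peak, and weigh for total water, ideally on a microbalance. Bound water is a difference, so a large excess magnifies the error. Reweigh before running to catch leaks.

4. Check on soaked discs that the first cycle matches the third. If so, cool to −60 °C, hold for five minutes and heat to 25 °C at 10 °C/min. At about 30 minutes per pan, sixty pans take ten hours on each of your three nights.

5. Automate integration with one baseline type and fixed limits, and inspect only the outliers. Use the cooling scan, where free water freezes near −20 °C and bound water around −40 to −50 °C, since they melt together.

6. Include a control binder each night and randomize the order, so you can see drift.

7. Once scatter improves, use duplicates routinely and save four or five replicates, from separate films, for close calls. That cuts routine pan use by a third. Buy hermetic pans in bulk, since ordinary crimped ones lose water.

Before switching, run six previous binders spanning your range, soaked and unsoaked, and compare with the panels, since the effect will vary by binder. If the faster ramp spoils the ranking, return to 5 °C/min for cooling only, which still fits with duplicates. If pan cost remains limiting, prescreen by gravimetric water uptake, though that measures total water and needs its own check against the panels.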